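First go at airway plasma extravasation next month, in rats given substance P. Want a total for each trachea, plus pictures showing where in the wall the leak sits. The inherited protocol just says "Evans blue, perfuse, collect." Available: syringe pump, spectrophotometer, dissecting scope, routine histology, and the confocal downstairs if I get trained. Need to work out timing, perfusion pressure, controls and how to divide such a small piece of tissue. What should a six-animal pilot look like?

I'd run two vehicle and four substance P rats, splitting each trachea between extraction and frozen sections. Book the confocal training now, because thin wax sections may show no leaked dye in brightfield, even from visibly blue tissue.

- Under approved terminal anaesthesia, give Evans blue at 30 mg/kg intravenously, then substance P a minute later. Try 1 and 3 µg/kg in two rats each, watching for hypotension.
- After five minutes, cut the right atrium and perfuse heparinised saline through the ascending aorta at 100 to 120 mmHg for about two minutes, until clear. A reservoir 1.5 m up is better than your pump, which controls flow.
- Take a consistent length, photograph it under the dissecting scope, blot and weigh it. Halve it along the dorsal and ventral midlines so both pieces include cartilage and membranous wall.
- Weigh one half, extract in 0.5 mL formamide at 60°C for 24 hours, and read at 620 nm against standards in a microcuvette. Scale by weight to estimate the total.
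- Freeze the other half unfixed in OCT. Image unwashed 15 µm sections with 633 or 640 nm excitation, using adjacent H&E for anatomy. If you are limited to wax sections, fix this half instead and try albumin immunostaining, checking that extravascular staining exceeds that in vehicle rats.

Cut lengthwise, since leakage concentrates in the mucosa between cartilage rings. Practise on a spare dye-free trachea, which also supplies your extraction blank and autofluorescence control.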